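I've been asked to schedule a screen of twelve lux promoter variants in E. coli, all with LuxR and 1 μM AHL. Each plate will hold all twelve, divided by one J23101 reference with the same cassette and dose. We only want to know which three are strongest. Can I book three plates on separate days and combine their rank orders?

The reference gets induced too, and a responsive divisor can skew comparisons. In pull-downs, good binders can retain more bait protein, so dividing each sample by its own bait narrows the differences.

LuxR with AHL can indeed repress J23101, which would inflate my values. To change a ranking, however, the divisor must differ between candidates. Mine is one number per plate. Even if it halved, all twelve values would double and stay in order, and only the order is wanted.

I'll book the three days with the reference as planned, start each from fresh colonies, and choose the variants that rank highest across plates.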